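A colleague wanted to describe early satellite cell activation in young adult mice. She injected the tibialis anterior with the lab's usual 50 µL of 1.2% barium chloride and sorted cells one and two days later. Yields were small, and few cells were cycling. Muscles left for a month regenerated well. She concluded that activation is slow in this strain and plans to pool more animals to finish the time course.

The injection could explain both observations. Such a large volume depletes satellite cells severely and slows the survivors' first division, yet still permits normal repair a month later. Pooling would collect more of the same delayed cells.

Before blaming the strain, she should repeat with 10 µL at the same concentration. At 18 and 48 hours, she should divide counts per injured muscle by uninjured counts, expecting roughly half at the earlier time. Because the best volume remains uncertain, she should also confirm survival and injury coverage on Pax7-stained sections.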